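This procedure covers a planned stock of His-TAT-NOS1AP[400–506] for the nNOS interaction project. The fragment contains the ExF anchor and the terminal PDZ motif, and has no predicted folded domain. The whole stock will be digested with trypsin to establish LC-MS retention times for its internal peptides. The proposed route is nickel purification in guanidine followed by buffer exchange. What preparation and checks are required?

1. Confirm the intended use. Denaturing preparations of this fragment compete poorly for the nNOS PDZ pocket despite binding fairly well, so cell-free pocket-blocking work calls for native material. This stock will be cut into peptides and needs no binding activity.
2. Purify in guanidine as proposed, since pocket occupancy has no bearing on peptide retention times.
3. Exchange into digestion buffer, because concentrated guanidine inhibits trypsin.
4. Digest, confirm the internal peptides by mass and fragmentation to secure their identities, and record their retention times.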